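How can a control pass when something is damaged? I've been reading about chloroquine, which can reduce the molecules that immune cells use to display peptides. T cells given plenty of ready-made peptide still respond normally, probably because even a depleted display stimulates them fully. An easily satisfied test says little about how much capacity remains.

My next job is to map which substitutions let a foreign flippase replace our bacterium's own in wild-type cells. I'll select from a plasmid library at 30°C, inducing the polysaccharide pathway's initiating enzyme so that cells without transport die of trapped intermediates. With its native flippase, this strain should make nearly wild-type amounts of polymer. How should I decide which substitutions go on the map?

Survival may be as easily satisfied as those T cells, with weak transport passing for full function. My reassuring polymer yield resembles the peptide control: if later steps cap output, it could hide a much lower precursor supply. Neither explanation is proven, but variants selected this way often fail at native expression, so my map would credit too many substitutions.

I can't treat a small output gap, measured with an efficient flippase, as the extra burden on a weak one. I'll retransform the polymer-making hits, then put each at the native flippase locus in a strain with native control of initiation, keeping an inducible native flippase switched on during construction. I'll plate dilutions with and without inducer. Only variants that grow without it, and still make polymer once that spare copy is deleted, go on the map.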